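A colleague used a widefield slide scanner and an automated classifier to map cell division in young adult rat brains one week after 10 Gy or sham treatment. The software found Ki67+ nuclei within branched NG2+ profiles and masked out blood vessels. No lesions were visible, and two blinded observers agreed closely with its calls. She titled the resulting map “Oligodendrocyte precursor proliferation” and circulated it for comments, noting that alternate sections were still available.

The title is not yet supported, because nothing in this workflow excludes microglia. When they divide, microglia can label for NG2 and usually stay branched, including in lesion-free brain. At this dose and time, young adult rats have on the order of eight times as many dividing microglia as shams, so the map probably exaggerates the precursor response. The vessel mask removes pericytes but leaves parenchymal microglia, and the observers share the software's blind spot.

The essential repair is to identify and exclude Iba1+ cells.

1. Label alternate sections from irradiated rats and age-matched shams for Ki67, NG2 and Iba1 simultaneously. Do not substitute CD68, which is undetectable in many microglia.
2. Sample each mapped region confocally, using steps of about 0.5 µm. Require signal around the nucleus being scored. A flat scan can merge a microglial cell with an adjacent NG2+ process.
3. Classify Iba1+ cells as microglia or macrophages irrespective of NG2. Call nonvascular NG2+/Iba1− cells presumptive precursors.
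4. Label further sections for NG2, Iba1 and PDGFRα, and check that nearly every NG2+/Iba1− cell is PDGFRα+.
5. Give densities of both dividing populations per cubic millimeter for each region, stating age and time point.
6. In each group, find c, the fraction of NG2+/Ki67+ cells that are Iba1+. Multiply the pooled fold change by (1 − c_irradiated)/(1 − c_sham).

As a purely arithmetic example, fractions of 0.05 in shams and 0.24 after irradiation would reduce a fivefold rise to fourfold. She needs her own values, since how often dividing microglia carry NG2 is not established, and the expected responses come from male rats given one dose.

If restaining fails, she should retitle the map “Proliferating NG2+ cells” and explain that these may include precursors and microglia. Even a corrected map would not show that the precursor population grew or produced oligodendrocytes.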